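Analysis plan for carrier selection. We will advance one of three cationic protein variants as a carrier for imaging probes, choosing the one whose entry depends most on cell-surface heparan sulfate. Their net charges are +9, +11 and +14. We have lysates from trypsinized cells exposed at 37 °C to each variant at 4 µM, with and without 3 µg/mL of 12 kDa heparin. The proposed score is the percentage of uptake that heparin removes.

We will not rank variants on this single dose. Long heparin chains can collect excess protein into aggregates that cells appear to endocytose efficiently. Uptake may then rise severalfold, giving a strongly dependent variant the worst score. Trypsin does not remove this internalized material.

1. We will calculate R, the molar ratio of protein to chains. The existing dose supplies 3/12 = 0.25 µM chains, so R is 16.

2. We will measure n, the proteins bound per chain, by calorimetry. Until then, dividing 55 charges per chain by each net charge gives roughly six, five and four. Every variant therefore exceeds the available sites.

3. The decision will rest chiefly on a dose series, because protein excess permits either enhancement or inhibition and results vary among laboratories. Each variant will receive 0, 1, 3, 10, 20, 40 and 100 µg/mL heparin. Competition will be scored only where R is n/3 or lower, which holds for all three at 40 µg/mL and above. We will locate any crossover before fixing replicate numbers.

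4. We will run dynamic light scattering on each variant alone and with low and high heparin. Dosing mixtures will not be spun or filtered.

5. Enhancing doses will be repeated at 4 °C, where we expect inhibition. The reference will be the same variant alone at 4 °C, since cooling itself lowers uptake.

6. Those doses will also be repeated with a heparin fragment of 20 sugar residues.

An increase will be attributed to aggregate endocytosis if it accompanies particles, reverses in the cold and is absent with the fragment. That mechanism is inferred from limited evidence, and thresholds may shift, so all checks will use our own medium and labels. We will confirm the final ranking in heparinase-treated or heparan sulfate-deficient cells before choosing a carrier.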